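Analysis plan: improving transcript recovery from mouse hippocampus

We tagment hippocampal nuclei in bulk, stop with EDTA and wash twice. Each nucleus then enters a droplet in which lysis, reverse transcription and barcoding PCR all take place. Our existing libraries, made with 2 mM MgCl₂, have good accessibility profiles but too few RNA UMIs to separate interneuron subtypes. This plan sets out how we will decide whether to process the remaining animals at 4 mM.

The candidate for production will be 4 mM MgCl₂ with decoy DNA and an adapter blocker. Raising magnesium alone is expected to improve RNA recovery while lowering the ATAC fraction of reads in peaks (FRiP), so UMIs cannot decide the matter. Some Tn5 and free adapters apparently survive EDTA and washing. Magnesium probably reactivates the enzyme, which cuts DNA released by lysis, while the adapters prime unwanted amplification.

1. We will divide one nuclei preparation among five conditions: 2 mM, 4 mM alone, 4 mM with decoy, 4 mM with blocker, and 4 mM with both.
2. Additives will enter the master mix before encapsulation. The decoy, a duplex that our primers cannot amplify, will be at 1 µM to absorb Tn5. The blocker, complementary to the Tn5 adapter and blocked at its 3′ end to prevent extension, will be at 0.5 µM. All concentrations are final in the droplet.
3. Nucleotides will stay constant because they bind magnesium. Reverse transcription will run at 42°C for 90 minutes, and Tn5 gaps will be filled before the first denaturation.
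4. We will downsample to matched depth and calculate RNA UMIs and FRiP per nucleus, using one peak set throughout.
5. We will adopt the candidate if FRiP is near the 2 mM value and RNA yield matches 4 mM alone. Otherwise, we will retitrate the additives, checking that the blocker does not inhibit barcoding.
6. Separately, we will count and remove cross-modality reads using the constant sequence after the barcode, aiming for roughly half a percent, with under 0.1% of ATAC fragments spanning splice junctions. Passing these checks does not exclude genomic background and cannot substitute for FRiP.

Either additive may suffice, and we will not assume synergy. The mechanism is largely inferred, so the decision will rest on our own measurements of both modalities.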